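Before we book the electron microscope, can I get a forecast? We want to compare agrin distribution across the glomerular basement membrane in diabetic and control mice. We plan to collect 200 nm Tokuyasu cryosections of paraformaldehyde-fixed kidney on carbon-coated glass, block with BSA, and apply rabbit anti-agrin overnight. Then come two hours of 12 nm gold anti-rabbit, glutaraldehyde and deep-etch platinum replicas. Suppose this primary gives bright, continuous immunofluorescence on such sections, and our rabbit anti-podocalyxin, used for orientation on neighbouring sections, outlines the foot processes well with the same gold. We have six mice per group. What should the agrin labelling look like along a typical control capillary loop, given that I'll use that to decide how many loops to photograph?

The bright immunofluorescence tells me that agrin epitopes survive fixation and that the primary reaches them. However, fluorescence sums signal through the 200 nm section and blurs it over roughly 250 nm, so separate sites can merge into a continuous line. The replica will show individual particles only where the gold conjugate could bind.

A 12 nm particle coated with antibody is around 20 to 30 nm across. Agrin sits within a fixed matrix whose openings I would put at roughly ten nanometres. Flexible antibodies may work their way in overnight, but a rigid particle larger than the mesh will be mostly excluded, and a longer incubation would barely help. I therefore expect gold to sample only the top few nanometres, perhaps two to five percent of the section.

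Podocalyxin shows that the secondary works and that gold survives replica preparation, so I can dismiss those worries. But it is abundant on surfaces facing open urinary space, where gold can reach down the sides of the foot processes. It says little about access inside the basement membrane. Glutaraldehyde comes after labelling and cannot obstruct it, and gold should be visible through thin platinum.

For scale, a micrometre of basement membrane in this section might contain a few hundred agrin molecules. If a few percent are exposed and a tenth or so of those acquire gold, I get around one particle per micrometre. That is a loose estimate, but tracing layers within a membrane only 150 to 200 nm wide would take tens per micrometre.

I therefore expect a typical control loop to show sparse, scattered gold with long empty stretches, perhaps ten to thirty particles altogether, and no readable continuous band. I would plan on about thirty loops per mouse, pooling particle positions into one profile per animal. Before booking the full run, I would count gold on one control replica to adjust that number. I am fairly confident about the sparseness, though the density could be off severalfold.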